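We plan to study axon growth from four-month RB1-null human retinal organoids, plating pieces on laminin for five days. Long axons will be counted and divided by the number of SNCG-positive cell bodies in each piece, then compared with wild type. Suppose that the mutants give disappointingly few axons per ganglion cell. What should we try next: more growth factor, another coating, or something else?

Look at the denominator, which assumes that a stain means the same in mutant and wild type. Mutations can create targets that validation never included. An antibody for myosin light chain with two phosphates, for example, also detects a singly phosphorylated mutant on blots, probably because it mainly binds a phosphate that is rarely alone in normal samples.

Your antibody may be binding the right protein, but in additional cells. Proliferating cone precursors in these organoids express SNCG, so staining can rise while the ganglion fraction measured by single-cell sequencing falls. Counting them would make even healthy neurons look poor at growing axons.

Before changing the culture, stain nuclei, SNCG, Ki67 and a cone marker together. Pick RXRγ, CRX or OTX2 according to which labels tumor and spares control ganglion cells. Don't substitute GAP43, which the precursors can transcribe, or a tumor stain on another section. Assign signals to individual nuclei through z-stacks, and recalculate axons per SNCG-positive, cone-negative cell in both genotypes.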